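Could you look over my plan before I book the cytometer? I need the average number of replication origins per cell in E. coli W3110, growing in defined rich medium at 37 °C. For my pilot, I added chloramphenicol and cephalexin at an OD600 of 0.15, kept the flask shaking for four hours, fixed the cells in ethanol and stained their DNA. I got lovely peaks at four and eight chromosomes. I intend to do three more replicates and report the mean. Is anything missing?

Change to rifampicin before you run those replicates. Final chromosome number only matches origin number at drug addition if initiation stops promptly. Chloramphenicol shuts down translation almost immediately, yet origins go on firing for longer than they do in rifampicin, possibly because nearby transcription continues to help them. A cell that had four origins can therefore end up in your eight-chromosome peak. Its extra round finishes, so the peak looks perfect, and a longer wait will not help.

Here is what I would do.

1. Add rifampicin (300 µg/ml) and cephalexin (36 µg/ml) together to exponentially growing cells. The cephalexin prevents division.
2. Keep them shaking for about four hours. The first time, take successive samples until the histogram no longer changes.
3. Fix and stain as before, and look for discrete peaks. If you doubt that the forks finished, check by qPCR that the origin-to-terminus ratio is approaching one. Neither check tells you when initiation stopped.
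4. Calculate mean origins as Σ n·f(n), where f(n) is the fraction of cells containing n chromosomes.
5. Split one culture, giving half the treatment above and half chloramphenicol (200 µg/ml) with cephalexin. Allow for slower completion in chloramphenicol. Divide its mean by the rifampicin mean and look for a shift into higher peaks. Results vary between labs, so this tells you whether the bias applies to your conditions.

Describe your pilot as chromosomes per cell after chloramphenicol runout. Assuming division was blocked and replication finished, it is an upper bound on origins and may be about a quarter too high. That figure is too condition-dependent to use as a correction.

Rifampicin is the better reference, though it is not proven to act instantly. It can also fail if DnaA is hyperactive or strongly overproduced. For such strains, use origin-to-terminus ratios from untreated cells, which describe replication without giving origins per cell.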